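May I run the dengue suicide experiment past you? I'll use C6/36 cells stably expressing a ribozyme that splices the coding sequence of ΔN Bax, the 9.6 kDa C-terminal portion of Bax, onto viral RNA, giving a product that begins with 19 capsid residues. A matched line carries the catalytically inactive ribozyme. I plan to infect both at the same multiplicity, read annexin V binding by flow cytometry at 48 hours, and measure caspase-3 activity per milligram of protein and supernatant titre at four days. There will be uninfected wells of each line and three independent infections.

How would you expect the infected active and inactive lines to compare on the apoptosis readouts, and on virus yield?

The obvious expectation is more apoptosis and less virus in the active line. Infection supplies the target RNA, splicing puts ΔN Bax in frame behind the viral start codon, and the cell makes a death protein. The inactive ribozyme can pair with the same RNA but can't make that product.

What could undo it is the capsid leader. Nineteen residues add roughly 2 kDa to a 9.6 kDa protein, so it's fair to ask whether the fusion will still be made and still kill. To spoil the experiment, the leader would have to block membrane insertion, send the protein elsewhere or get it rapidly degraded.

I don't see a good reason for any of those. The addition is at the N terminus, leaving the membrane-inserting helices and C-terminal anchor intact, and Bax generally tolerates N-terminal tags much larger than this. The start of capsid is flexible and basic, and the hydrophobic signal sequence that directs the viral polyprotein into the endoplasmic reticulum lies at capsid's other end. As for expression, translation begins from the virus's own 5′ end and start site, which work well in these cells. A modest change in potency is possible, but that would alter the size of the difference without changing its direction.

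So the straightforward expectation holds. At 48 hours, the infected active line should have a larger annexin V-positive fraction, and at four days it should have higher caspase-3-like activity per milligram of protein. The infected inactive line should stay fairly close to the uninfected wells, since C6/36 cells ordinarily carry dengue with little apoptosis. Titre should be substantially lower in the active line, because splicing destroys viral genomes and infected cells die before they finish producing virus.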